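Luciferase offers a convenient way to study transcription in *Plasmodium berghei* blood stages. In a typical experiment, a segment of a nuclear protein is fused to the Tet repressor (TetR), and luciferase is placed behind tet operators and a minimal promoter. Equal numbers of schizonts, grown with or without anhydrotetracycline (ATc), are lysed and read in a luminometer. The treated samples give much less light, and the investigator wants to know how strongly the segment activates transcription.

It is customary to credit the segment with the lost light, but ATc releases the entire fusion from DNA, and TetR itself can drive expression in this parasite. Essentially all the signal could be TetR's. That baseline is known from one reporter design, so measure yours. Build single-copy fusion and TetR-only lines with the same locus, promoters and reporter. From untreated lysates, calculate fold activation as (fusion − wild type) / (TetR-only − wild type), or use fusion minus TetR-only if the denominator is near zero. Call the segment active only if the fusion significantly exceeds TetR-only across independent experiments.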